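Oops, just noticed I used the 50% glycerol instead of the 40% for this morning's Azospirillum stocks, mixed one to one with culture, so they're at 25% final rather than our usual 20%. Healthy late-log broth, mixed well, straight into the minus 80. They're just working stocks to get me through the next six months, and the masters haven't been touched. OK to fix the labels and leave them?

Yes, relabel them as 25% and leave them. That's within the normal 15 to 25% range for bacterial glycerol stocks, and healthy late-log Azospirillum should keep at minus 80 for well beyond six months.

Revive them as usual, scraping a little from the frozen surface onto a plate. They may soften slightly faster with the extra glycerol, so keep the tube in a cold block or on dry ice while it's out.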